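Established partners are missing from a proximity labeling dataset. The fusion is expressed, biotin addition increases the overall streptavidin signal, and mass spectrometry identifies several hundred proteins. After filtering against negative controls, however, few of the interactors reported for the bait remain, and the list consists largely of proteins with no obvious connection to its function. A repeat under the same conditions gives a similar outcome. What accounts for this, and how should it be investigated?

The likeliest explanation is that much of the fusion is labeling in the wrong place, because it is overexpressed or the tag disrupts targeting or binding. Expression and a biotin response show only that the ligase is active. The other main possibilities are that filtering removes real partners, or that they are poorly labeled.

Check the unfiltered data first, since that costs nothing. The bait is usually among the most enriched proteins, though one that accepts biotin poorly can still label its neighbors well. If known partners are present but also abundant in the controls, examine the comparison. A free ligase expressed far above the bait can label them enough to cancel real enrichment, whereas a no-ligase control alone lets bystanders through. Use an expression-matched ligase in the same compartment, with at least three replicates, and score quantitative enrichment with SAINTexpress or limma instead of discarding everything seen in a control.

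If the partners are absent altogether, stain for the fusion and for biotinylated proteins, and compare both with the endogenous bait. The hit list may offer a clue, since abundant chaperones suggest misfolding, and proteins from one unexpected organelle suggest mistargeting. Test function by rescue or by co-immunoprecipitation of one established partner. If either localization or function is wrong, reduce expression to near endogenous levels with an inducible promoter or knock-in, and move the tag to the other terminus. With TurboID, also shorten labeling to 10 to 30 minutes to limit bystanders.

If the fusion behaves normally, the partners may lie beyond the roughly 10 nm labeling range, sit across a membrane, or accept biotin poorly even at close range, perhaps because they expose few lysines. A longer flexible linker or a different tag position can help with reach. Confirm too that they are expressed in these cells and that binding doesn't require a particular stimulus or cell cycle stage. Then move the ligase onto one missing partner. Strong, specific labeling of the original bait supports proximity, and if that partner also barely labels itself, it is probably a poor substrate. A negative in both directions is inconclusive.

Before another mass spectrometry run, compare the revised constructs by blotting small streptavidin pulldowns for two or three known partners. If they co-immunoprecipitate but never become labeled, affinity purification or crosslinking mass spectrometry may suit this bait better.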